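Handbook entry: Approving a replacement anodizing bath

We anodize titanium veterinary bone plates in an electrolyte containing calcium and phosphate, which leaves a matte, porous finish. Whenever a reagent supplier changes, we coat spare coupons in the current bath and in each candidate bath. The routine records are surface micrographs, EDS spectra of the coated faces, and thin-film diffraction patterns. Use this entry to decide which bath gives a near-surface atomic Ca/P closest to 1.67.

These spectra arise from X-rays generated a micrometer or more into rough calcium phosphate overlying titania. Layer mixing, and possibly roughness or calcium-rich deposits, can put face-on Ca/P up to about 0.5 above section values. The excess varies, so it can favor the wrong bath and defeats any single correction.

1. Cut coupons from every bath perpendicular to the coating, mount in conductive resin, grind, and polish with diamond and colloidal silica. This gives flat geometry and a choice of depth.
2. Image the edge, because polishing can destroy it.
3. Run at least three separate metal-to-resin line scans at 12 kV, since neighboring points are not replicates. Use three points per micrometer, or ten for thin coatings.
4. Average the outermost 2 µm, omitting voids and resin. Narrow the window to avoid the titanium-rich layer, using 0.5 µm for coatings around 1 µm thick.
5. Divide mean calcium by mean phosphorus atomic percent per scan, and compare bath means and spreads.
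6. Check against diffraction, because absolute accuracy is unproven. Record face-on values too, because wet polishing may dissolve calcium salts.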